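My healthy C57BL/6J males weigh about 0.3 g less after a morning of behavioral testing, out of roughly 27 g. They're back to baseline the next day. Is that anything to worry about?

No, that's normal. A loss of 0.3 g is about 1% of body weight, well within a mouse's ordinary daily fluctuation. Mice urinate and defecate more when handled, and they lose weight through the morning anyway because they do most of their eating and drinking at night. Full recovery by the next day shows that you're seeing changes in gut contents and water.

Carry on as you are, and weigh at the same time each day, before testing, so that the numbers are comparable. I'd only look closer if those pretest weights began to drift down over several days.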